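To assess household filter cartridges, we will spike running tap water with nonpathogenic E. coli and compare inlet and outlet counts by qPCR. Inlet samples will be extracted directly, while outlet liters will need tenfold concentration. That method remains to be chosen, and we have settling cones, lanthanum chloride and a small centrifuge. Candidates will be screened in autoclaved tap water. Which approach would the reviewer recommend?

My concern is with the screening, which selects a method in one kind of water for use in another. Heating a test material for convenience can also alter its chemistry, so the winner may be a method that works only after heating.

Lanthanum would suit your equipment and could pass the screen easily, then miss most cells in the actual outflow. Because only outlet samples are concentrated, that loss would be credited to the cartridge. A useless filter might appear to remove nine tenths of the bacteria.

I would still choose flocculation, with one addition. Lanthanum by itself can fail to enrich bacteria from non-autoclaved tap water even when it works after autoclaving. The suspected cause is low alkalinity, and bicarbonate improves capture substantially where pH adjustment from 7 to 9 does not.

Specify 1.68 g of sodium bicarbonate per liter (20 mM), followed by lanthanum chloride to 0.2 mM. Mix for 20 minutes, settle for 60, remove the upper 90% and homogenize what remains. Move the screening into fresh cartridge outflow, and measure overall recovery against a directly extracted spike at realistic outlet densities. Since the improvement differs among species, any additional test organism will need its own recovery figure.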